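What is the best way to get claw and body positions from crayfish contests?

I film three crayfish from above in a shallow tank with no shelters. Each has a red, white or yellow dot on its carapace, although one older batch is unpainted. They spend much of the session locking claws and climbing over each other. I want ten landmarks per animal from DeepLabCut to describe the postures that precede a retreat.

Put each crayfish's identity into the body part names, and train a single-animal project (`multianimal=False`). You will have thirty parts, such as `red_rostrum`, `white_rostrum` and `yellow_leftclaw`. The multi-animal pipeline has to group points into bodies and follow them through time, so it sheds points and exchanges identities in tangles, even with far more labeling. A single-animal network predicts all thirty regardless.

1. Check that the paint is visible on video. For the unpainted batch, first run a multi-animal tracker with about six points per crayfish, as two alone can fail. Fix its identity swaps, then draw two dots per animal onto the video in that individual's color. Use these marked copies for both training and prediction. The dots needn't be perfect, and having about three quarters right may be enough.
2. Enter the thirty names, and draw skeleton links only within each crayfish.
3. Label all three animals by color in each frame, including many claw locks and pileups.
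4. Train, then add roughly 200 frames per round until accuracy on held-out frames stops improving.
5. Hand-label separate test scenes, both tangled and apart. Accept a point only if animal and landmark are right and it lies within a distance your posture analysis can tolerate.
6. Calculate target match (correct points / all ground-truth points) and prediction match (correct points / predicted points). Choose between models on target match, because prediction match overlooks dropped points.
7. Tally wrong positions, wrong parts and wrong animals separately, as the first two can increase. Flag abrupt jumps and unrealistic body lengths.
8. Delete any interval in which a crayfish is out of view, since it will still receive coordinates.

The evidence is slim and mostly from mice in DeepLabCut 2.2.3, so compare both modes on your test scenes. Multi-animal mode may suit you better if you add shelters, or if a false claw position costs more than a missing one.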